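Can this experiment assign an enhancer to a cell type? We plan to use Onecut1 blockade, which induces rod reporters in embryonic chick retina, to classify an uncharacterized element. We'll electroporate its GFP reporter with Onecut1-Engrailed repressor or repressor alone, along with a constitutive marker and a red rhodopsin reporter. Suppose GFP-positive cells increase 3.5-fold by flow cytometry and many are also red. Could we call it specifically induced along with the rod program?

Best answer: You're classifying something by its response to a treatment, which works only if things outside the class respond differently. Treatments that disturb a cell's overall state often move members and nonmembers alike, so you have to know what a nonmember does.

With this fusion, even a bipolar-cell enhancer can climb about 2- to 4-fold relative to the repressor alone. That may be nonspecific activation or a general increase in differentiation. Your 3.5-fold sits within that range, so you might give a rod label to an element with no particular response. The red overlap would show activity in those cells, but enhancers shared by rods and cones overlap strongly too.

To make the call, run a known nonmember beside your element. Use an enhancer from an unrelated retinal cell type that Onecut1 doesn't control, in the identical backbone, and verify that it yields countable cells at harvest. Don't rely on an enhancerless vector, which can stay nearly undetectable through the whole effect. Test both reporters with both effectors, about four retinas each, and repeat the experiment independently. Use the reference's measured fold change as your yardstick, since 2- to 4-fold is no fixed cutoff. Your element counts as specifically induced only if it rises significantly and clearly beats that yardstick each time.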